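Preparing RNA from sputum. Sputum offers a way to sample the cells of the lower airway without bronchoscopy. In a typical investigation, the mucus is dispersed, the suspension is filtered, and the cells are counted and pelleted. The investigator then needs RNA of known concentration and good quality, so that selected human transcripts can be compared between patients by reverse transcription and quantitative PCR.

A sputum pellet is a mixture of host cells and bacteria, and homogenising the host cells alone is insufficient. Bacterial DNA persists in conventional preparations, apparently because intact cell walls shield it during DNA removal. It exaggerates the measured concentration, so less RNA enters each reaction than intended. Removing it afterwards may take as many as six DNase treatments, at the cost of degraded RNA and later Ct values.

Mechanical disruption should therefore precede DNA removal. About one million cells are suspended in 350–600 µL of Buffer RLT Plus and vortexed for 5 minutes with a blend of 0.5 and 1.0 mm ceramic beads. The lysate is cleared at 12,000 × g for 1 minute and applied to the RNeasy Plus gDNA eliminator column. RNA is purified from the flow-through without digestion. Both parts are needed: the beads release the DNA, and the column traps it.

The evidence is slender and confined to stable COPD. Each laboratory should compare split specimens, with and without beads, by universal bacterial PCR on untranscribed RNA, alongside a no-template control. Heavily infected sputum requires separate validation.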